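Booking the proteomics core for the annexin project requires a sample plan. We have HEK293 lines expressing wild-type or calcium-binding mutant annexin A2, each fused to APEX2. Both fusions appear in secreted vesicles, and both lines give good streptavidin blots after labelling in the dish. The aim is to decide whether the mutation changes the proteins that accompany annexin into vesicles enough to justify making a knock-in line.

Plan to isolate each line's vesicles first and label them as intact pellets. Reagents added to conditioned medium on the dish can biotinylate cells while leaving vesicles undetectably labelled, possibly because they are so dilute. Later concentration will not help. You would compare two backgrounds and might wrongly dismiss the mutation.

1. Grow replicate cultures for about 48 hours with vesicle-depleted serum, which limits bovine vesicles. Collect the untreated medium, and label the cells separately.
2. Clear cells at 300 × g for 10 minutes, then debris at 2,000 × g for 20 minutes, so neither contributes protein.
3. Ultrafilter to roughly a tenth of the volume, divide each sample in two, and precipitate with polymer. This provides a reaction pellet and a matched control.
4. Only now apply 500 µM biotin-phenol for 30 minutes, followed by 1 mM H2O2 for one minute, omitting peroxide from controls. Keep the pellets unlysed and undisturbed so the enzyme stays with its cargo.
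5. Stop the reaction and wash using 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Include these in the RIPA lysis buffer to prevent stray labelling.
6. Check that the preparations contain Alix and CD81 and lack calnexin. Compare fusion levels, since unequal packaging could mimic altered cargo. If the fusion is scarce, look for pellet loss and collect more medium.
7. Probe about 25 µg of each lysate with streptavidin-HRP. Require a smear well above the control for both lines, because cell labelling proves nothing about vesicles, and the approach has little validation across fusions.
8. Put every sample through streptavidin capture, so that controls reveal polymer-precipitated contaminants. Submit them once labelled samples show strong eluates and faint flow-throughs.
9. Base the knock-in decision on reproducible differences among proteins enriched over controls. With a reach of about 20 nm, labelling suggests shared packaging without establishing binding.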